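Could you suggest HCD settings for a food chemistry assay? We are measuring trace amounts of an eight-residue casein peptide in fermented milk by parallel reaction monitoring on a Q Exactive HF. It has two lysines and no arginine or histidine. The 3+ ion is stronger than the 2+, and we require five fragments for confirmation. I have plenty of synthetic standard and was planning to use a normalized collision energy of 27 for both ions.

Start the 2+ there, but try the mid-teens for the 3+. Its charge exceeds its count of Arg, Lys and His, so a loosely held proton can probably drive cleavage about ten units lower. Don't raise that guess to get five fragments, because they can already be strong at such gentle settings. These figures come from an Exploris 480, so measure your own. Infuse the standard and step each charge state from 4 to 42, two units at a time. Rank backbone fragments at least three residues long, and keep whichever energy gives the fifth its highest absolute intensity.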